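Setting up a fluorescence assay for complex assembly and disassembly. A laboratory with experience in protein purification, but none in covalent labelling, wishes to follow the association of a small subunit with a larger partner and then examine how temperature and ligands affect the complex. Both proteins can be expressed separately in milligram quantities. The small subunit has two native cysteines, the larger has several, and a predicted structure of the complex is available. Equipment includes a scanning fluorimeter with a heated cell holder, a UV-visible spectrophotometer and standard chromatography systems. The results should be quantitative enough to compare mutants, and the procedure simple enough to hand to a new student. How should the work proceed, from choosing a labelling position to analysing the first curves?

I would put one environment-sensitive dye on the small subunit and titrate in unlabelled partner, whose cysteines can then stay. Replace the two native cysteines with serine or alanine, unless they form a disulfide or bind metal. Make three single-cysteine variants at exposed, unconserved positions beside the predicted interface. IAEDANS is a forgiving first dye, while acrylodan often gives larger shifts but is less soluble.

Reduce 50 to 100 µM protein with 5 mM DTT, then desalt into 20 mM HEPES, 150 mM NaCl, pH 7.5. Immediately add a tenfold excess of IAEDANS and leave for two hours at room temperature in the dark. Quench with DTT and desalt again. Aim for 0.8 to 1 dye per protein, using an extinction coefficient of 5,700 per molar per centimetre at 336 nm and correcting A280 for the dye. Confirm by mass spectrometry if possible.

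Excite at 336 nm, scan from 400 to 600 nm with and without partner, and keep the variant that changes most and still assembles on gel filtration. Titrate about 0.2 to 0.5 µM with twelve or more partner concentrations up to saturation, waiting for steady readings. Subtract partner-only blanks, correct for dilution and fit the quadratic binding equation. If the Kd is far below the labelled protein concentration, or no variant responds, switch to the brighter fluorescein maleimide and measure anisotropy, which needs polarisers.

Follow disassembly by adding a fiftyfold excess of unlabelled subunit. Competition titrations also reveal whether the dye alters affinity, and let you compare mutants without labelling each one. Repeat with ligands, keeping solvent constant.

For temperature effects, titrate at several fixed temperatures, then heat the complex and the labelled subunit separately at 1°C per minute. Plot a two-wavelength ratio, since warming dims the dye anyway, check recovery on cooling, and report apparent midpoints. Read each step against your free and bound spectra, because the free subunit provides its own environment for the dye. If the free form is bluer, a blue step may reflect release, so check a cooled sample by gel filtration for free subunit and aggregates. Have the student run three independent repeats, with wild type in every session.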